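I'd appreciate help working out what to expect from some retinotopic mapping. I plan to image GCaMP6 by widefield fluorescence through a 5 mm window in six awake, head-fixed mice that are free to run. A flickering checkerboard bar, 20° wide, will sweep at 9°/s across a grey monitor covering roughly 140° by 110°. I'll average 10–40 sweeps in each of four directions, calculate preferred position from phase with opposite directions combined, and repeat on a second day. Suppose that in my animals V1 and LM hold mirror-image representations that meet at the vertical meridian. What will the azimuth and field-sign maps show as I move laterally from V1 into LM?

You should see azimuth move from peripheral towards nasal positions across V1, reach the vertical meridian, then reverse in LM. Altitude keeps roughly the same gradient direction, so field sign flips.

Response delay could displace the phase estimates, since one second corresponds to 9°, but combining opposite sweeps cancels a shared delay. Running and eye movements aren't generally locked to the sweeps, so after averaging they mainly soften the map. Neither should create or erase a reversal.

The expectation holds on both days: an azimuth turning point at the border, coinciding with a narrow zero crossing between opposite field signs, conventionally negative in V1 and positive in LM.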